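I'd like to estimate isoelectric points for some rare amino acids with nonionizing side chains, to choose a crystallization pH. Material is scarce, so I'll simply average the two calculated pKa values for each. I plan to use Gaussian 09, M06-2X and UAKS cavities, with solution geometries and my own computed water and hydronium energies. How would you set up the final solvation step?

Averaging can soften random error, but it preserves a shared bias, and both your inputs come from the same uncalibrated picture of ions in a dielectric. In that picture the solute occupies a hollow, although some of its electron cloud inevitably reaches outside. How the model makes up for this affects each charge state differently, and can push successive ionizations in the same direction.

Both of your equilibria involve the zwitterion, one involves the anion, and they share a reference pair. With IEF-PCM and these cavities, amino acid pKa values tend to be high, probably partly owing to that stray charge. If both were two units high, the isoelectric point would be too, and you could spend scarce material at a pH you never meant to use.

I would use D-PCM with the escaped charge explicitly compensated. Expect pKa errors smaller by roughly half a unit to one unit overall, apparently because upward bias is removed. Enter `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, then `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. The improvement depends on that final setting, and a bigger basis usually erodes it. Run water and hydronium this way first, and check autoionization with pKw = ΔG/1.364 − 3.48, taking ΔG in kcal/mol at 298 K and 1 M. If you get about 15–16, as expected for this model, proceed to your amino acids.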